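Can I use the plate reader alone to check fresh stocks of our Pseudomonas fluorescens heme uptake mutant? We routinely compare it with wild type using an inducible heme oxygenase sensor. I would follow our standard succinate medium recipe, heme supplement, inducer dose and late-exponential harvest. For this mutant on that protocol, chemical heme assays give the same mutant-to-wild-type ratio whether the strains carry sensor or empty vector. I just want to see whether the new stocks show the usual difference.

Yes, the plate reader is enough for this.

The time to worry is when a genotype comparison rests entirely on cells carrying a sensor that degrades its target. A heme oxygenase sensor can put a mutant below wild type even though it sits above wild type without the sensor. Extracting heme from the sensor strains will not catch that, and neither will dropping the inducer, because the promoter leaks. You settle it by measuring heme chemically in matched empty-vector cultures and comparing the ratios.

Your question already contains that answer. The ratio is the same with and without the sensor, for the mutant you are checking and the protocol you will follow. A different mutant, medium, heme supply or harvest point would call for a new comparison, but you are proposing none of those.

Grow the fresh stocks beside wild type with your normal replicates, normalize the signal to biomass as you always do, and use the sensor ratio to check them.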